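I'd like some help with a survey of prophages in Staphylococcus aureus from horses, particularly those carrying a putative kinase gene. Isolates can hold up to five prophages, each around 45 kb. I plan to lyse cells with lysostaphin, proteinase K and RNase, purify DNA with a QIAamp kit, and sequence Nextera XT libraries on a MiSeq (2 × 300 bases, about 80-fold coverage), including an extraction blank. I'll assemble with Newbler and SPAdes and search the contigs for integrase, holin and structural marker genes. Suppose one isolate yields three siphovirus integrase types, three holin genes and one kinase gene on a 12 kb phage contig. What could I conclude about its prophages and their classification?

I first ask what short-read assembly was built for: mostly unique sequence, with repeats shorter than a read pair can span. Co-resident staphylococcal siphoviruses often break that assumption. They are mosaics that can share nearly identical stretches several kilobases long, while my fragments span well under roughly one kilobase. Neither 80-fold coverage nor a second assembler supplies the missing links. With three likely prophages and a contig only about a quarter of a phage long, I expect fragmentation to matter here.

I also wonder whether marker counts equal prophage counts. Remnants can retain integrases, and identical genes can collapse together. Still, three siphovirus integrase types and three holins agree well, so this is a smaller concern.

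I would conclude that the isolate probably carries about three prophages, report their integrase and holin types as an isolate-level inventory, and call the putative kinase phage-associated. I could not establish intactness, pair each integrase with a holin and structural module, or classify the kinase's carrier, unless the relevant markers lie on its contig. Even then, one module does not predict the others. For those assignments, I would use long reads from gently extracted DNA in a hybrid assembly, or bridge the contigs by long-range PCR.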